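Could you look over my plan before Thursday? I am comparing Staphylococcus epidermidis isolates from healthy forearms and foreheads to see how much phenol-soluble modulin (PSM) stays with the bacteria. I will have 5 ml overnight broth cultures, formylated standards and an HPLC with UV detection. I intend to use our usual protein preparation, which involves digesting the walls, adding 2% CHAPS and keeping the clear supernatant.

I would leave out the digestion. In S. aureus, lysing first gives less PSM than washing intact cells, perhaps because the peptides stick to released material that is then spun away. The evidence is narrow and may not transfer to your species, but you cannot assume that your supernatant holds everything.

1. Pilot one isolate by dividing a pellet into four equal portions. Lyse two and leave two whole, using 2% CHAPS throughout. Spike one of each pair with standard before spinning. The increase over its unspiked partner, divided by the amount added, gives recovery.
2. For the survey, vortex undigested pellets for 10 minutes in 300 µl of 6 M guanidine hydrochloride, which is easy on the column. Spin for 5 minutes at about 20,000g.
3. Dry the supernatant, extract with 1 ml of 40% acetonitrile and spin again. Dry 800 µl, redissolve in 300 µl of water and clarify.
4. Inject 100 µl, representing 1.33 ml of culture, and read at 215 nm. Confirm that your standards separate.

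Describe the result as surface PSM, and assay the broth separately.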